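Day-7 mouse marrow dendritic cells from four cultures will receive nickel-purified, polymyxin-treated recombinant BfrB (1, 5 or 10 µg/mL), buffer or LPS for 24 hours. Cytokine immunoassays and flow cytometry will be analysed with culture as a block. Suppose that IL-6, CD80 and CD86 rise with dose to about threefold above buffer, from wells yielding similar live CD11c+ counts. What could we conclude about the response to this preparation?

The first thing I would consider is whether the preparation kills some of the cells. Dying cells can bind antibodies nonspecifically and activate their neighbours, and selective loss of immature cells could make the survivors look more mature. However, producing a threefold enrichment by selection alone would require losing roughly two thirds of the cells. Your similar live CD11c+ counts argue strongly against that, and proliferation is unlikely to conceal such a loss within 24 hours. A little death remains possible, but it is a poor explanation for secreted IL-6 and both surface markers rising together with dose. Similar counts also mean that the extra IL-6 is not simply coming from more dendritic cells.

The other question is which ingredient is active. If the protein was expressed in E. coli, polymyxin treatment may leave some protein-bound endotoxin, and it does not reliably remove lipoproteins. Small amounts could produce a response of this size and would rise with dose just as BfrB does. That would matter for a claim about BfrB itself, for which you would want an endotoxin measurement, a protease-digested sample and a mock purification. It does not undermine a claim about the preparation, which includes whatever was purified with the protein.

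You could conclude that this preparation activates marrow-derived dendritic cell cultures in a dose-dependent way, raising IL-6 secretion and CD80 and CD86 expression to about threefold above buffer at 24 hours, without appreciable net loss of live CD11c+ cells. That is consistent with phenotypic maturation. Whether BfrB itself is responsible, and whether the cells become better at priming T cells, are questions for follow-up.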